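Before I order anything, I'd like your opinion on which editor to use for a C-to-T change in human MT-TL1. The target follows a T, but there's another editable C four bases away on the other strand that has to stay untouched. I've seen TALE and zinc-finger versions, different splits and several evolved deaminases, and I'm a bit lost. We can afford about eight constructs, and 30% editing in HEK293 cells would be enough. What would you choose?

I'd choose TALE-based DdCBEs with the original DddA, mainly using the G1397 split. Your TC context suits it, and 30% in HEK293 is realistic. Zinc fingers are smaller, which helps for AAV, but usually need more screening.

Assuming eight plasmids, order two left and two right TALEs, each with both G1397 halves. That gives eight pairs, covering four spacers in both orientations. Use binding sites of about 15 to 18 bases, ideally preceded by a T, and spacers of 14 to 18 bp. Place your C roughly 4 to 7 bases from the spacer's 3' end on its own strand. Orientation influences which strand is edited, so testing both matters.

Check the bystander's 5' neighbor on its own strand. If it isn't T, original DddA should largely spare it. If it is, shift one design so that the bystander lies under a TALE binding site, where editing is usually much lower.

Transfect equal amounts of each half and amplicon-sequence at days three to six, ranking pairs by reads carrying only your edit.

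If editing is clean but weak, move the best pair to DddA6. Avoid DddA11, whose broader context preference puts the bystander at risk. If the bystander persists, try G1333, which gives a different editing window. With that split, keep your C near the spacer's center and put the C-terminal half on the TALE recognizing the opposite strand, which tends to favor editing on your target's strand. That preference is less certain in human cells, so check it against the reverse orientation. Keep the deaminase halves swappable so these changes only need subcloning.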